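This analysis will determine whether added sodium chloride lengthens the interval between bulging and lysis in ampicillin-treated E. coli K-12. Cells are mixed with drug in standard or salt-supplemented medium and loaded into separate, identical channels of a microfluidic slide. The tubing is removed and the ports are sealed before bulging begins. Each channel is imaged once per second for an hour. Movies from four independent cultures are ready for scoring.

The usual approach times each bulge from appearance to rupture and compares treated cells with controls. Its flaw emerges under perfusion, where even slow flow can detach bulges that then cease growing and inflate apparent survival. Here the channels are disconnected and sealed before any bulge forms, so no current acts on the bulges. Both groups also share the same device and loading procedure. The usual analysis therefore applies, with the standard-medium channel as the control.

1. We will fit the radius of each bulge in every frame, using identical settings for both media and concealing the condition from the scorer.
2. Timing will begin when the radius first exceeds 0.2 μm, provided that this size is resolvable in our images. A cell with several bulges will contribute the one that ruptures first.
3. Timing will end at rupture. Lifetime is the rupture time minus the starting time, and the final radius will come from the preceding frame.
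4. Events lasting less than one second will be counted separately for each medium.
5. Bulges that remain intact when the movie ends, or that are lost from view, will be censored at their last observation. Counting them as ruptures would understate survival.
6. We will draw Kaplan–Meier curves and estimate the median lifetime in each medium. If a curve never falls to one half, we will state that its median was not reached.
7. Because lifetimes tend to be roughly exponential, we will use bootstrap intervals that respect grouping by culture and a log-rank test stratified by culture.
8. We will inspect radius traces for the longest-lived bulges to catch tracking errors, and display each culture separately to assess consistency.

A consistent increase over the control will be reported as a delay in rupture caused by the added salt. No additional perfusion run is required.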